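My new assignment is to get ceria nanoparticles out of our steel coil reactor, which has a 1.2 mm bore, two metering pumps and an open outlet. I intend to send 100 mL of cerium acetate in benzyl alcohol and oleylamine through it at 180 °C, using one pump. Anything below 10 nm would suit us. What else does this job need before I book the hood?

I need the second pump for water. In 1 mm fluoropolymer tubing, this mixture clogs when pumped alone, and co-fed water keeps it flowing despite boiling. Steel may behave differently, but if it doesn't, my plan would plug the coil.

I'll join precursor at 2 mL/min with water at 1.5 mL/min in an unheated T-fitting, securing the outlet in a vented, shielded receiver in the hood. I'll watch for dwindling outflow and check yield, crystal structure and size. If flow holds and the particles suit us, I'll adopt that arrangement.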